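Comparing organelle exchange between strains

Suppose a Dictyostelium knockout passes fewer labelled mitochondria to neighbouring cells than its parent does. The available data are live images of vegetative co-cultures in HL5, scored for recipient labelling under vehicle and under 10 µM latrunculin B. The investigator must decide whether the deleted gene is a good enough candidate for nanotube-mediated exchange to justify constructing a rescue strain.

That decision depends on a valid baseline for each strain, which these data lack. Latrunculin B makes Dictyostelium nanotubes some 25 times more common despite disrupting F-actin. If the strains respond unequally, subtracting their latrunculin values could hide a defect or create one.

Repeat the assay with 50 µM cytochalasin D as the baseline. For each strain, also include vehicle, 10 µM latrunculin B and the two drugs combined, with DMSO held constant. Treat for 20–60 minutes at 22 °C and collect live z-stacks without washout, scoring about 1,000 cells per condition over three independent experiments. Latrunculin-treated parental cells demonstrate that tubes are detectable. Both cytochalasin conditions should be essentially clear. This check matters because the evidence is narrow and may not extend to mutants.

Next calculate S = vehicle transfer − cytochalasin transfer, and compare S between strains across replicates. A consistently smaller S in the knockout supports attempting rescue. Since engulfment or motility defects could also lower S, film cargo crossing tubes before assigning the gene a nanotube function.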